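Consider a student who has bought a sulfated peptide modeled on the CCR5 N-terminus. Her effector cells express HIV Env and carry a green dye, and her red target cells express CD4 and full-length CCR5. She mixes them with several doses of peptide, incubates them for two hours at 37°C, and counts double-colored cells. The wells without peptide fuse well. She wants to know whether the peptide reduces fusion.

Does she need a different schedule? She would if the peptide were replacing a missing N-terminus. Truncated CCR5 appears to engage slowly, and only once peptide is bound, so measuring full rescue calls for two hours with peptide at a temperature just cool enough to prevent fusion, about 27°C, before warming. But look at her targets. Their CCR5 is full length, so there is no peptide-dependent assembly to wait for. She should keep her 37°C coculture and compare the fused fraction at each dose with that in the untreated wells.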